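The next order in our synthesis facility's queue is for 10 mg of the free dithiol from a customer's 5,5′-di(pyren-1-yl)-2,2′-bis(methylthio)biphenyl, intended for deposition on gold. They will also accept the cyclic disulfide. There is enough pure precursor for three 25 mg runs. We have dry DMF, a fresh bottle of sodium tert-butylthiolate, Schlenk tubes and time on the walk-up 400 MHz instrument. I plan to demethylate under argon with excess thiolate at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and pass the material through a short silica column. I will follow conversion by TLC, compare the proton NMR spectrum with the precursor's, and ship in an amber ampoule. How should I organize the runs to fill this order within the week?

Each 25 mg run can give about 24 mg of product, so I need only one run at a little over 40% yield. Air oxidation is harmless because the customer accepts the disulfide, and incomplete demethylation would show as a surviving methyl singlet.

My real concern is the intermediate. Removing the first methyl leaves an arenethiolate right beside the carbon bearing the other methylthio group. At 160 °C in DMF, it could attack that carbon, expel methanethiolate and close to 2,8-di(pyren-1-yl)dibenzothiophene. The ring is not strongly activated, but the attack is intramolecular, forms an aromatic five-membered ring and has a para pyrenyl group to spread the charge. I can't be sure it outruns the second demethylation, but it could dominate, and argon would not prevent it.

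My checks could pass that product as a success. TLC would show conversion, and the NMR would show a symmetric compound with neither methyl nor SH signals, which I would naturally take for the disulfide. I could spend all the precursor and ship something unable to form thiolate bonds to gold. Mass separates the possibilities: 618 for the dithiol, 616 for the disulfide, 632 for the monomethyl intermediate and 584 for the dibenzothiophene. Since the disulfide might lose sulfur in the source, ionization needs to be gentle.

I will start on day one with a 5 mg pilot under the planned conditions and get an APCI mass spectrum of the isolated product, sending it out if necessary, before committing more. If it shows 616 or 618 with a clean NMR, I will run 25 mg on day three, keep the rest in reserve and ship by day five. If it is mainly 584, I will keep the remaining 70 mg out of these conditions and tell the customer that a different deprotection will probably delay delivery.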